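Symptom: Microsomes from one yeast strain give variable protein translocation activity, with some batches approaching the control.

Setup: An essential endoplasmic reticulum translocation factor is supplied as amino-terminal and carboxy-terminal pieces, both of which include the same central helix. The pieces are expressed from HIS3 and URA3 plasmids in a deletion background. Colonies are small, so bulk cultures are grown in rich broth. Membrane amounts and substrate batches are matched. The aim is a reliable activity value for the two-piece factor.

Likely cause: The DNA encoding the shared helix may have recombined to restore the whole gene. Rich broth demands only a functional factor, so restored cells can drop a plasmid and spread, even overnight. Their membranes pull activity towards the control value.

Check: Immunoblot each batch beside the full-length control with antibodies recognising both pieces. Discard batches containing intact protein. This explanation rests on limited observation, so let the blot decide whether it applies.

Remedy: Return to the original stock and, above all, use synthetic glucose medium lacking both histidine and uracil at every stage, from maintenance plates through the final bulk culture. Start at 30°C and grow a control carrying both markers in the same medium. Allow the measured doubling time multiplied by log2(target OD/starting OD), harvest in logarithmic phase and increase the volume if membranes are scarce.

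Prevention: Keep blotting every batch, since a recombinant could retain both markers, and investigate unexpectedly fast growth. Do not assume that you can delete the duplicated helix, as both pieces may need it for stable expression.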